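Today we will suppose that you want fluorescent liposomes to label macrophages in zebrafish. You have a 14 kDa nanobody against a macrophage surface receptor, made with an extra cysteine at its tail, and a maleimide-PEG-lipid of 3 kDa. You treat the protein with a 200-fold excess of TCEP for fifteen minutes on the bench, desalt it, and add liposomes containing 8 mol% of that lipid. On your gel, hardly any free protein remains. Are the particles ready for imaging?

You cannot tell yet, because a nanobody leaves the free band whether it gains one lipid or three. Remember that it also has an internal disulfide. That bond is buried, but fifteen minutes in this much TCEP can apparently open it. Now you have three thiols facing a surface crowded with maleimide.

So look at where the protein went. Subtract the free nanobody's mass from the product's mass, and divide by the lipid's mass. For our protein, 17 kDa means one anchor, 20 means two, and 23 means three. Something near 28 suggests a dimer. Please do not explain away the 23 as PEG running strangely.

You need two changes. First, keep the 200-fold TCEP, but allow only five minutes at room temperature, or fifteen on ice, and spin desalt at once. Second, use 4 mol% maleimide-PEG-lipid with 4 mol% methoxy-PEG-lipid. If you go down to 1 or 2% maleimide, you may lose half your protein or more.

Mix at pH 7.4 with 12 to 500 maleimides per nanobody, expecting poorer efficiency at the heaviest protein loading. Allow two hours at room temperature and a night at 4 °C, then quench with 100-fold cysteine over maleimide.

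Run the gel beside free nanobody before you dialyze, or you will have discarded the uncoupled protein you need to measure. Compare several reductions and maleimide fractions at your working loading, with total PEG fixed, and include a harsh reduction for reference. In each lane, calculate conjugated over conjugated plus free, and then the singly anchored share of the conjugate. You want both high. If gentler treatment makes the product lighter, you were probably over-reducing. If free protein builds up, you need more reduction or maleimide.

Finally, test receptor-positive and receptor-negative cells, and compete with free nanobody. Extra anchors might spoil binding, though that is unproven. These settings rest on gels of one nanobody, so check each new one, and use mass spectrometry for an exact count.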